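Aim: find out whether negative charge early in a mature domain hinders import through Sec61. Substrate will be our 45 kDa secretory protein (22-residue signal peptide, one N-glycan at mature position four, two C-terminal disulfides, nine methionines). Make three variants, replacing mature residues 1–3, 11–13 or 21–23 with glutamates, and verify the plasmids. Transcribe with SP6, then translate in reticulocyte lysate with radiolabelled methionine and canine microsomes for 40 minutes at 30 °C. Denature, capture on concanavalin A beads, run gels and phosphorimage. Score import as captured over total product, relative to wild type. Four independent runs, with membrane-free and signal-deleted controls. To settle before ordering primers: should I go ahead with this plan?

Concanavalin A capture reports glycosylation, so it measures import only if every variant is equally likely to be glycosylated once inside the microsomes. That assumption matters more here than the other features of the substrate. The disulfides are far from the substitutions, and denaturing before capture should remove folding differences. Losing a methionine would change labelling, but this cancels in the ratio of captured to total product. Unlabelled microsomal glycoproteins should compete for the beads equally across samples.

The glycan's position is harder to dismiss. The sequon occupies mature residues 4–6, so all three variants retain it, but the first places three glutamates immediately before the acceptor asparagine. Oligosaccharyltransferase is sensitive to local sequence (though reports are mixed on whether acidic neighbours prevent glycosylation), and a site this close to the signal peptide probably needs cleavage before it can be used efficiently. The same substitutions border the cleavage site and could alter that step too. The 1–3 variant could therefore enter the lumen normally yet be poorly captured, while the more distant variants escape the problem. That would look just like the position-dependent import defect you are testing for.

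Your membrane-free and signal-deleted controls establish background capture, but neither reveals imported protein that lacks a glycan. Gel mobility is also ambiguous, since removing the signal peptide and adding one glycan produce roughly offsetting shifts. Moving the sequon downstream could help, although it would alter the very region you are studying.

I am fairly confident that the current score risks confusing altered processing with impaired import. Keep the variants and order the primers, but make protease protection your import readout. Divide each translation into untreated, proteinase K, and proteinase K plus detergent portions, then score the protected fraction that disappears with detergent, counting glycosylated and unglycosylated forms together. Reduced protection would support an import defect, whereas reduced capture with normal protection would point to processing.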